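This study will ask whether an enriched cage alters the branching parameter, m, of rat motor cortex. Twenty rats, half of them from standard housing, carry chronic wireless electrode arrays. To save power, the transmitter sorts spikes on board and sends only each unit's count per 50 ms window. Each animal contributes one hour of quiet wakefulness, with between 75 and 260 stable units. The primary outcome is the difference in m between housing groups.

Groups will be compared at an equal number of units. Although these recordings are electrical, they sum a fixed set of neurons into long windows, just as calcium imaging does. Multistep regression can then underestimate m, and using all units would confound housing with electrode yield. Finer bins might lessen the bias, but spike times were not saved.

For each rat, we will repeatedly sample units at increasing counts and total their spikes as A(t). Slopes of A(t+k) on A(t) will be fitted with r_k = b·m^k across one lag range lasting several autocorrelation times.

An analyst masked to housing will select the count at which m stops climbing. The working value is 125, to be revised from our curves because it derives from one simulated network. Rats below the selected count will be omitted and reported by group. Each remaining rat's mean over draws will be interpreted as a probable lower bound.

Because matching has not itself been validated, sensitivity analyses will use other counts, including one low enough to restore omitted rats. Time-shuffled data should give slopes near zero.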